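**Choosing what to optimize**

More intact cores might seem to mean a better reaction when mouse retrovirus particles are opened to study DNA synthesis. Yet raising the stabilizer IP6 can improve core recovery while DNA yield stays poor. Certain nucleotides likewise preserve cores without restoring full synthesis, a difference that remains unexplained.

In general, keeping a structure recognisable asks less of the conditions than keeping it functional.

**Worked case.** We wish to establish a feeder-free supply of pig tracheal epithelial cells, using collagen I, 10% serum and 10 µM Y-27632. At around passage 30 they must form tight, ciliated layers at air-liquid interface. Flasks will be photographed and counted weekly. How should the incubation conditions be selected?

The records will describe preservation, and could flatter a condition that fails when performance is required. Attractive flasks correspond to recovered cores, and a durable epithelium to DNA yield. Selecting on photographs could waste months.

Experience with cells from below the pig trachea points to oxygen. By about passage 30, those grown at 21% look as good as those grown at 2%, but almost always detach during differentiation, for no known reason. Unlike a reaction mix, they cannot be corrected at the assay, since low oxygen then comes too late.

Tracheal cells plausibly behave alike, but are untested. Expand the main stock at 2% O₂ from isolation, alongside a smaller ambient culture. Differentiate both at ambient oxygen, continuing Y-27632, and let resistance, cilia and mucins after at least three weeks decide between them.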